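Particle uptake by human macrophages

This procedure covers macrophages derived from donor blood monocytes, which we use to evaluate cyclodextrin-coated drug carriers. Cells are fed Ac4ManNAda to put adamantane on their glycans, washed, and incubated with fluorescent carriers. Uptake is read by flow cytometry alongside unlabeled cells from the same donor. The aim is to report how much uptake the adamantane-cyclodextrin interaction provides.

The unlabeled sample is an insufficient reference because adamantane can itself activate macrophages. In mouse RAW 264.7 cells, 400 µM Ac4ManNAda for 48 hours raises CD11b and brings CD86 and F-actin near lipopolysaccharide (LPS) levels. The evidence is limited to that line and the mechanism is unknown, so establish whether donor cells respond too. Steps 2 and 4 matter most.

1. Measure labeling and cell number across doses at 24 and 48 hours, since labeling can be slow. If the MTT signal drops, repeat with equal cell numbers and a death stain before concluding toxicity.

2. Without carriers, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (each free tag up to 800 µM), and ManNAc at five times the labeling dose to offset poor uptake. Include dose-matched Ac4ManNAc for acetylation and 100 ng/mL LPS for 24 hours as a benchmark. Test stocks for endotoxin, which could mimic the effect. A response to free tags but not sugars implicates adamantane.

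3. Measure CD11b, CD86, CD206 and phalloidin by flow cytometry, dividing treated fluorescence by that donor's vehicle value. Compare short and long exposures, because changes may develop slowly. Add a Griess assay, but do not take a negative result as reassurance. Labeling activates RAW cells without inducing nitric oxide, and human macrophages often make little anyway.

4. Split one labeled batch among uncoated carriers, coated carriers, and coated carriers preblocked with amantadine. Calculate recognition as coated uptake minus uncoated uptake. All three groups share the same labeling history, which makes the comparison fair. Blocking should remove much of the difference, although reversible binding may leave some.

5. Calculate the activation contribution as labeled minus unlabeled cell uptake of uncoated carriers. Check whether amantadine pretreatment also raises uptake with dose, which would support an effect of the cage. Report both contributions for each donor.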